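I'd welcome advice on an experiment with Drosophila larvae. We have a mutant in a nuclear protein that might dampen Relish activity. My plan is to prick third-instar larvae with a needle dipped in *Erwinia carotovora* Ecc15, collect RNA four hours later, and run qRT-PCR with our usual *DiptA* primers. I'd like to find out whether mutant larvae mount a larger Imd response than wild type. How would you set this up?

Add *Attacin D* (*AttD*) to your plate. In adult females six hours after strong *Providencia rettgeri* or *Listeria* infection, losing the regulator Pirk or Pickle raises *AttD* while Diptericins stay at infected wild-type levels. *DiptA* alone could therefore lead you to discard a real regulator. Whether *AttD* does better in larvae is not established, but it costs only a primer pair. Results also differ between labs, so build a check into the experiment.

1. Stage larvae of wild type, your mutant and a *pirk* mutant, which serves as a known derepressed line. Collect pricked and unchallenged groups of each in at least three independent replicates.

2. Because this is a different stimulus, also challenge *Relish* and *spätzle* mutants. Prefer transcripts whose induction is lost without *Relish* but intact without *spätzle*. Pickle represses only transcription driven by Relish alone, so Toll input hides its loss, and your protein might act similarly. The *pirk* control cannot settle this, since a transcript with Toll input can reveal Pirk loss and still miss Pickle loss.

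3. Measure *AttD*, *DiptA*, *DiptB* and a stable reference gene in the same cDNA. Add *Defensin* if you want another candidate.

4. Subtract the reference Ct from each target Ct, then subtract the corresponding mean for infected wild type. With efficient primers, two raised to the negative of that number gives expression relative to infected wild type.

5. Look at the *pirk* larvae first. Keep Diptericins alongside *AttD* if they reveal this line. If nothing does, change the time, dose or transcript before believing any negative result.

6. Score your mutant on the transcripts that reveal the control and need only *Relish*. If they stay at wild-type levels, report no detectable hyperactivation under these conditions. If one rises, test the mutation over a deficiency or by rescue, and call the gene a negative regulator if the increase follows the mutation.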